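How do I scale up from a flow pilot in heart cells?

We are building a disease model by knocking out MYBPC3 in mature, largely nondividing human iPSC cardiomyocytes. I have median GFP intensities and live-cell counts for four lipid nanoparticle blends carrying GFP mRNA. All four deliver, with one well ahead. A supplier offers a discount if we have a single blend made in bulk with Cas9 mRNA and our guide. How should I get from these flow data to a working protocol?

Those intensities come from cells taking up particles, releasing a short mRNA and making fluorescent protein. Nothing in that chain tests whether a blend can supply a transcript several times longer together with a functional guide. With that payload, the front-runner can finish behind a blend that looked several times weaker. You cannot even assume that the lead will merely shrink as editing plateaus, because the order itself may change.

This warning rests on limited evidence from neurons, so whether your cardiomyocytes show a reversal is an open question. Ask the supplier for small lots of all four blends with the editing cargo, and find out as follows.

1. Use your flow data only to establish that each blend gets in and to spot toxicity. Do not reject one for low intensity. If the blends are chemically similar, add something different, such as MC3 with a cationic cholesterol derivative.
2. Have every lot made with Cas9 mRNA and the same chemically modified guide, mixed 1:1 by mass.
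3. Try 125 ng total RNA per 20,000 cells in 100 µL, bearing in mind that this starting point comes from neurons. Include a reduced dose so that a plateau cannot conceal differences. Give each condition at least three wells.
4. Count surviving cells and sequence MYBPC3 at about two weeks. Nondividing cells can accumulate indels slowly, so a few days may be too soon.
5. Work out mean indel fraction for blend A divided by mean indel fraction for blend B, and likewise for the others, always at the same dose and day. These ratios and survival give you your ranking.
6. Reproduce the result with a new lot and a new differentiation, and then take the discount. If the contenders differ no more than batches do, buy the less toxic or cheaper one.

Should you later add an siRNA, test again. Include both a nontargeting siRNA control and particles with just Cas9 mRNA and guide, keeping total RNA equal, since beating the first does not guarantee beating the second.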